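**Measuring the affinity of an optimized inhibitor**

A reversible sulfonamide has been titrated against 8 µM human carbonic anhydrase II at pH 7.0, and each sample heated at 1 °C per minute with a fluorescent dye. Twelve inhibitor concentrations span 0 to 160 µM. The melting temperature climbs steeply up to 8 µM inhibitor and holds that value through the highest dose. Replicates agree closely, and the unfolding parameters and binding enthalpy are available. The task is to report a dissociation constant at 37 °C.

The melting temperature, Tm, stops rising at one inhibitor per protein. At equilibrium it should keep climbing, because additional free ligand further favors the folded state. Reversible picomolar binders can give this plateau, possibly because they dissociate too slowly during heating.

The Kd inferred from a given Tm is proportional to free ligand. Fitting all twelve doses can therefore make binding look an order of magnitude too weak. Anchor the fit at the stoichiometric point instead.

1. Measure active protein carefully, since the answer depends on it. Sample densely from 4 to 16 µM inhibitor.

2. Make the model pass through the ligand-free melting temperature, T₀, and the first saturated point. Display the higher doses without fitting them.

3. At that point, calculate in kelvin and molar units:

   ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

   Ku = exp(−ΔGu/RTm)

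   Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

   Lt and Pt are total ligand and protein. Hold the unfolding enthalpy ΔHu and heat capacity change ΔCp fixed.

4. Convert to 37 °C using the binding enthalpy ΔHb:

   Kd,obs = Kd(Tm) exp[(ΔHb/R)(1/310.15 − 1/Tm)]

5. Repeat at pH 5, where sulfonamides bind more weakly, with unfolding parameters for that buffer.

6. Convert both results to intrinsic constants, using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   Agreement within about twofold supports the estimate. Otherwise, report it as unconfirmed.

7. Check by titration calorimetry where binding is nanomolar, such as pH 10. A neutral-pH isotherm would be too steep.

These checks matter because anchoring rests on limited evidence and its kinetic explanation is untested. It does not apply to covalent ligands or to plateaus starting well above one equivalent, which may reflect poor solubility.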